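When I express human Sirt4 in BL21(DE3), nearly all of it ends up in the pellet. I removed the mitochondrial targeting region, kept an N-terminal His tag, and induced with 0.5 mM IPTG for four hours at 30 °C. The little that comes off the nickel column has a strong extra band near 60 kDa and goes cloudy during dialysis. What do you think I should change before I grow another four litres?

I'd hold off on the four litres and first test colder expression with extra chaperones. Human Sirt4 folds poorly in E. coli, and your 60 kDa band is probably GroEL holding on to incompletely folded protein. The clouding fits the same problem, perhaps made worse by the dialysis buffer.

- Slow down expression. Grow to an OD600 of 0.6, cool to 16 °C and induce overnight with 0.1 mM IPTG. Try this with and without GroEL/GroES co-expression, which can improve folding despite the carryover.
- Try a cleavable His-MBP or His-SUMO fusion, checking that Sirt4 stays soluble after cleavage. Compare your truncation with the AlphaFold model too, since a start around residues 25 to 33 should preserve the catalytic domain.
- Purify cold in 50 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol and 0.5 mM TCEP. Leave out EDTA to protect the structural zinc, and add 50 µM zinc sulfate to the culture at induction.
- Remove GroEL by washing the loaded column with 20 volumes of buffer containing 5 mM ATP, 10 mM MgCl2 and 50 mM KCl. Some released Sirt4 may precipitate because it was never folded.
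- Replace dialysis with immediate gel filtration or desalting, keeping at least 300 mM NaCl and the protein below about 1 mg/mL initially.

Start with 50 mL cultures of your current construct while you clone the fusions. Compare total, soluble and nickel-eluted fractions on a gel, and choose the condition giving the most Sirt4 relative to GroEL. Scale up once you see a peak at the expected size on gel filtration and NAD+-dependent activity on an HMG-lysine peptide. Acetyl peptides are such poor substrates that good protein can look dead.

If nothing works and an orthologue would answer your question, switch to Xenopus tropicalis or zebrafish Sirt4, which behave better in bacteria. If it must be human, keep the MBP attached for assays or move to insect cells before attempting refolding.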